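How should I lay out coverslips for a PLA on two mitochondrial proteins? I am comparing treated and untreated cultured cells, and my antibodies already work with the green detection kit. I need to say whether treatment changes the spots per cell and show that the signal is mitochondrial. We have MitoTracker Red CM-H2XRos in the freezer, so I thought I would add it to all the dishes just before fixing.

Seed two sets per condition and put MitoTracker on only one. Loading that dye before fixation can lower PLA counts. Its uptake also follows membrane potential, so treated and untreated cells may not be undercounted equally.

Leave the counting set and its primary antibody omission controls free of dye. Give the other set 500 nM for 30 minutes while alive, then fix both and run the PLA side by side.

For your numbers, project whole-cell z-stacks from the dye-free set, apply a common threshold based on the controls, and divide spots by DAPI-stained nuclei. Use the stained set for single-plane overlays and mitochondrial volume per cell. If treatment alters potential, measure mitochondrial area by immunofluorescence on spare coverslips instead. Should content differ, also report mean dye-free spots per cell over mean content per cell.

Evidence for the loss is limited, and there is no correction factor. You can gauge it by comparing identically imaged stained and unstained coverslips in each condition. If you later need only location, one stained set will do.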